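Dear student,

A flask of E. coli carrying an empty expression vector can grow poorly just because the inducer, anhydrotetracycline, went in at inoculation. Nobody knows why. Test a growth-inhibiting protein against that flask and you may miss its effect, since both cultures are slow. Any control that mimics the treatment can erase a difference in this way.

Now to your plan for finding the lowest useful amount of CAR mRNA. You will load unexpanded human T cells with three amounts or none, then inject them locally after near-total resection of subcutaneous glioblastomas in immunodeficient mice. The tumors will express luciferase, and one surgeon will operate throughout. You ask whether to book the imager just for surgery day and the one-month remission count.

Your zero dose, like the empty vector, lacks the payload but may still move the readout. Indeed, unexpanded T cells alone can clear roughly 80–100% of these tumors, possibly because they so outnumber the remaining targets. Your bookings could yield a flat dose–response curve even if the amounts differ greatly in potency.

The microbiologist can induce later, but you need to look earlier. Book a postoperative scan and days 2, 4, 6 and 8, and make change in log bioluminescence against same-donor mock cells your primary endpoint. Consider five days of expansion, which reduces background cures. The early window rests on two doses of expanded cells, so reserve pilot sessions to verify it for your regimen, and keep the one-month scan as secondary.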